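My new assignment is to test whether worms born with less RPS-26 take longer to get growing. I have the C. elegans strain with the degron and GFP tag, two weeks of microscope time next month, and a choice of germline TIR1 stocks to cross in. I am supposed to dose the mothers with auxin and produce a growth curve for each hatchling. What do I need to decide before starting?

The cross matters most. Maternal auxin leaves hatchling RPS-26 untouched in a gld-1p::TIR1 line, so the wrong stock could waste my whole booking. In sun-1p::TIR1 animals, it lowers the protein and slows early growth. I don't need the unresolved reason for that in order to choose.

I'll cross in sun-1p and give L4 mothers 24 hours on 250 µM IAA at 25°C, leaving their sisters untreated. Eggs will hatch away from auxin. My first analysis will be GFP per pixel at hatching, where I expect about nine-tenths of the control value. Once that holds, I'll compare growth over the first few hours.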